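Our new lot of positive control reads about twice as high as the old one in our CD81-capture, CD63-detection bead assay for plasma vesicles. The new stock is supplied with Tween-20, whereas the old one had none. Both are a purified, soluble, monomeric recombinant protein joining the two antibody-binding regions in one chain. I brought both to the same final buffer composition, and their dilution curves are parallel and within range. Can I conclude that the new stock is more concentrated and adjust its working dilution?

Yes, you can. Tween-20 complicates such readings when the material contains vesicles, because it probably splits their membranes into several fragments that each carry both markers. Your control is a single soluble chain, so there is no membrane to divide and no way to create extra countable pieces. The matching final buffers also account for detergent effects on the assay chemistry. Read the new lot against the old lot's curve, multiply by the dilution factors and average the in-range results. Then dilute it about twice as far and confirm that it meets your usual acceptance limits.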